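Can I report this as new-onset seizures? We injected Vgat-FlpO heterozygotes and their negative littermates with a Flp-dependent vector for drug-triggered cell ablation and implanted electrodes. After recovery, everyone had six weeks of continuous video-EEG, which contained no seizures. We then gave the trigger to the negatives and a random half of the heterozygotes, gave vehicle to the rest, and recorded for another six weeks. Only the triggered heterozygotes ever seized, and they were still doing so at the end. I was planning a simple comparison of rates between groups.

Your operated heterozygotes stayed seizure-free unless they were ablated, and that settles the main concern. Vgat-FlpO carriers in some colonies may seize after injection and implantation alone, in which case a comparison with negative littermates credits ablation with the line's own susceptibility. Your long baseline and your vehicle group show no such background, and the negative littermates cover effects of the trigger itself. Go ahead and calculate seizures per recorded day for each mouse, then compare the groups week by week. With cell loss confirmed, you can report that ablation induced recurrent seizures.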